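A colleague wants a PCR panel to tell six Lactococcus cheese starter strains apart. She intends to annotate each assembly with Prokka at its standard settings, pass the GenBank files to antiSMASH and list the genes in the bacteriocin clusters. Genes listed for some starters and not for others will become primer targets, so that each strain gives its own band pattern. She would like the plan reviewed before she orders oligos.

Choose the markers from antiSMASH runs on all six unannotated FASTA files, using `--genefinding-tool prodigal`. Standard Prokka removes coding sequences that overlap a predicted RNA, including a tRNA on the opposite strand, and antiSMASH does not restore them. A starter listed as lacking a target could therefore carry it and give a band. Match the newly called genes by protein similarity and order, then use tblastn to search each supposedly negative genome for its target. Order primers only for genes whose absence survives that search.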